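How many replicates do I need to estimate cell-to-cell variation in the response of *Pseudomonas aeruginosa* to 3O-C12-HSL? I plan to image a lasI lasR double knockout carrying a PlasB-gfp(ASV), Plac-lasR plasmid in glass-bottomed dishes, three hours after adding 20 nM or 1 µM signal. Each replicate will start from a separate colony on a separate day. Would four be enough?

Pseudoreplication is the usual objection, but separate colonies and days take care of that.

Before counting replicates, though, notice that your readout relies entirely on imported expression and degradation parts. Such parts can underperform in a new host, and repetition only reproduces the resulting bias.

In this species, Plac-lasR can yield no detectable LasR activity, probably because transcription is poor. With the native gene gone, your "variation" could be background noise. Even responding cells may still be brightening at three hours, since GFP(ASV) can have a half-life near six hours. Experience differs between labs, so find out what yours do.

Use ΔlasI with chromosomal lasR intact unless you can show complementation. To test that, give both reporter-carrying hosts solvent or 1 µM signal for about six hours. Then, in a responding host, follow a log-spaced series from 1 nM to at least 10 µM for six hours or longer, because 1 µM isn't necessarily saturating. Confirm the plateau, choose an endpoint that suits both low and high doses, and add doses near the midpoint. Set your replicate number from the day-to-day scatter under those conditions.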